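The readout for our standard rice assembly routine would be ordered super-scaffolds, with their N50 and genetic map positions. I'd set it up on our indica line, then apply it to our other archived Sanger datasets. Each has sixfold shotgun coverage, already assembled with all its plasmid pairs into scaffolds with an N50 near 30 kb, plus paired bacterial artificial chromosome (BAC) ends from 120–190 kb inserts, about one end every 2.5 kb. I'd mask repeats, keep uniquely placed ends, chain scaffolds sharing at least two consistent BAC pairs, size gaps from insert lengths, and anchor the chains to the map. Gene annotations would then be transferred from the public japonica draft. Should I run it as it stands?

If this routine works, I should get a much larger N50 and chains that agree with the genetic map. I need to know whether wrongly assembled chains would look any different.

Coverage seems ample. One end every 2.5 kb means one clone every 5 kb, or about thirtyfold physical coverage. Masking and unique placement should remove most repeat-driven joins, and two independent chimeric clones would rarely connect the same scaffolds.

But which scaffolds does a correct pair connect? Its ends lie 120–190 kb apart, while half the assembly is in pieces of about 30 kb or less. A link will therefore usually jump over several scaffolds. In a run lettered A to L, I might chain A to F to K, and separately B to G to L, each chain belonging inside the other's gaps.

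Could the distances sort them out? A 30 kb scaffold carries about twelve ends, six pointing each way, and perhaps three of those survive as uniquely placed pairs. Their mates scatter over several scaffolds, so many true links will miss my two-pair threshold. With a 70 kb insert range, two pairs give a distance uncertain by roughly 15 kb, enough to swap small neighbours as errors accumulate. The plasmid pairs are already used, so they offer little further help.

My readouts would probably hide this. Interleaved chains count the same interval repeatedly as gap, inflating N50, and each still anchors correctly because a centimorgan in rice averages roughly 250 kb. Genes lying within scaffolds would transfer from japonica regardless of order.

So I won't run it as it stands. I need to find something that tells me A lies next to B, which these long, imprecise distances cannot reliably do. So far I have treated japonica only as a source of gene annotations, but it is also a separate assembly of a mostly collinear genome. Its reads sampled different positions, so it should often be continuous where mine stops. If the end of A and the start of B align uniquely, side by side, on one japonica scaffold, I have the missing link without sequencing anything.

I'll make those joins first, asking for two independent supporting matches for each. Japonica will contribute the arrangement and rough spacing while the sequence stays entirely my own, which preserves real polymorphisms. With A through E gathered into one block, a BAC pair reaching F now points to the adjacent block. Only then will I chain with the BAC ends and place the result on the genetic map.

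I could import a japonica-specific inversion this way, so I'll reject borrowed joins that several of my own BAC pairs contradict. And before moving from the indica line to the archives, I'll confirm that the super-scaffolds, gaps included, do not add up to much more than one rice genome.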